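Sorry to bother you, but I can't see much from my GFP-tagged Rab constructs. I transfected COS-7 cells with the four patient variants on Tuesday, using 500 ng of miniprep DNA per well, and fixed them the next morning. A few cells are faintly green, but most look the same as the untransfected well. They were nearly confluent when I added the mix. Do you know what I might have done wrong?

The likeliest problem is that the cells were too confluent, since COS-7 cells transfect best while dividing. I would work through these in order:

1. Seed for 60 to 70% confluence at transfection, roughly 40,000 cells per well of a 24-well plate the day before.
2. Match the DNA to the well. Your 500 ng suits a 24-well plate, with about 1 to 1.5 µl of Lipofectamine 2000 or similar, but a 6-well needs 2 to 2.5 µg. Make the complexes in serum-free medium.
3. Check the DNA on a gel, because minipreps can carry endotoxin and give inflated concentration readings. Use an endotoxin-free prep if in doubt.
4. Allow longer, comparing 24 and 48 hours, as overnight expression can be faint.

Include plain EGFP from a trusted prep and wild-type GFP-Rab, and look at them live before fixing in 4% paraformaldehyde for 15 minutes. If EGFP fails too, suspect the cells or reagent. If only EGFP works, check the Rab preps and sequence the fusions. If wild type works but the variants stay dim, they may be unstable or dispersed in the cytosol, which a GFP blot will help distinguish.

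Keep Tuesday's samples, because anti-GFP staining may rescue them, and low expressers often show the most faithful Rab localisation.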